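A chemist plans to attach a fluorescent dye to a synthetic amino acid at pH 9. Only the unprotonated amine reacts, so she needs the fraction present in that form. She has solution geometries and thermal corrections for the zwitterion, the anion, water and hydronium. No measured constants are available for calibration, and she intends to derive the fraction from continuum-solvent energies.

A quick IEF-PCM/UAKS calculation could underestimate this fraction up to a hundredfold, because f = 1/(1 + 10^(pKa − pH)) and pKa can come out two units high. Proton transfer to water gives pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, 1 M). That ΔG depends on cavity surface charges, which by Gauss's law reflect only enclosed charge in D-PCM. Electrons leak outside, so D-PCM's advantage requires explicit compensation. Therefore compute all four species with D-PCM, `ICOMP=4`, `G03Defaults` and M06-2X/6-311++G**, using `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Even then, f may be off tenfold or more.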